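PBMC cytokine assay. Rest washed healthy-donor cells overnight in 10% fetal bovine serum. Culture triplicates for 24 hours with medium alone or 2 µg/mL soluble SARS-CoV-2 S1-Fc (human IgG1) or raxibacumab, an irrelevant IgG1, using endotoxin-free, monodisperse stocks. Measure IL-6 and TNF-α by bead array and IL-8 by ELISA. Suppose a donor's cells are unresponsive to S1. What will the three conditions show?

With no response to S1 itself and no endotoxin, the remaining candidate stimulus is the Fc region, since clustering Fcγ receptors on monocytes can release all three cytokines. At 2 µg/mL, raxibacumab is roughly 13 nM, and S1-Fc, a glycosylated dimer of roughly 250 kDa, is roughly 8 nM. High-affinity FcγRI binds IgG1 in the low nanomolar range, so it could be substantially occupied. FcγRII and FcγRIII bind at around micromolar concentrations, giving occupancies of a few percent at most.

Occupancy, however, is not crosslinking. Each antibody or fusion dimer carries one Fc unit and engages one receptor. Clustering would require aggregates, immune complexes or a densely coated surface. The stocks are monodisperse, raxibacumab's target is absent, and washing removes nearly all donor antibody that might complex S1. Adsorption to the plastic should also be slight, because 10% serum supplies roughly 4 mg/mL of competing protein, a 2,000-fold excess by mass. An Fc-driven response is therefore unlikely.

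Background secretion is the other consideration. Isolation, plastic and serum stimulate monocytes somewhat, and an overnight rest reduces this without abolishing it. As rough estimates, depending on donor and cell density, IL-6 and TNF-α should lie between undetectable and tens of pg/mL, whereas IL-8 can accumulate to hundreds or thousands of pg/mL. That may require dilution to stay within the ELISA range, but it applies equally to every condition.

All three conditions should therefore show essentially the same baseline. Medium, raxibacumab and S1-Fc will each give low or undetectable IL-6 and TNF-α and a measurable, similar level of IL-8, with no meaningful increase from the Fc tag.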